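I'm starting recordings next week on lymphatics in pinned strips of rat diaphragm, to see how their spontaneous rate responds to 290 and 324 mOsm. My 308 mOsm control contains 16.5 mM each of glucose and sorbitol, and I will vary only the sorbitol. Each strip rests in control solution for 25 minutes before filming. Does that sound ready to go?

Switch to mannitol. Sorbitol alone slows these vessels by about a fifth at your control dose and half at your highest, so its effect would masquerade as an osmotic response.

First check your glucose levels against about 5 mM for suppression. Then combine 16.5 mM glucose with 1, 16.5 or 33 mM mannitol, validating the middle solution against iso-osmotic, non-suppressive glucose-only buffer.

Mannitol is reliable for only about 20 minutes, so do your resting period in glucose-only buffer. Film 5 minutes of mannitol baseline, then at most 15 in one test solution.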